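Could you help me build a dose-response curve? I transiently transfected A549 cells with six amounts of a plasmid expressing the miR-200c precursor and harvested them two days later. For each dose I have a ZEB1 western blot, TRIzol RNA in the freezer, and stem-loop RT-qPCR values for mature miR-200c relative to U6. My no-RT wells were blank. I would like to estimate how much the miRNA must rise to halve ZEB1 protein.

Digest the stored RNA with DNase and remeasure miR-200c before fitting anything. Plasmid survives TRIzol extraction, and stem-loop assays can detect the precursor sequence it carries, even with a hydrolysis probe. Because plasmid rises with dose, you could get a convincing curve that overstates how much miRNA is needed. Your blank wells cannot exclude this, since most of the DNA signal requires reverse transcription.

Incubate 5 µg RNA with 4 units of RNase-free DNase I and 40 units of RNase inhibitor in 20 µL of 1× buffer for an hour at 37°C. Add EDTA to 5 mM, heat at 75°C for 10 minutes, chill, and requantify. Reverse transcribe 10 ng, alongside a matched mock digest for every dose.

Taking ΔCt as Ct(miR-200c) − Ct(U6), inflation is about 2^(ΔCt treated − ΔCt mock). Its size depends on the assay and the DNA present, so do not apply one correction to all doses. Process plasmid alone, with and without DNase, to confirm that digestion works. Then fit ZEB1 against the treated values.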